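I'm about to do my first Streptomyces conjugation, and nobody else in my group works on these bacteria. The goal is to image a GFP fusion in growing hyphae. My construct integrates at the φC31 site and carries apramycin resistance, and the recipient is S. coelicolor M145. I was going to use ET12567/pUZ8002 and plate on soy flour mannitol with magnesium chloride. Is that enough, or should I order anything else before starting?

That is enough. With an uncharacterized environmental isolate, I would tell you to add casein starch plates and try S17-1 too, since the usual agar sometimes yields nothing in an unfamiliar strain. But your recipient is M145, for which your medium and donor are long established. It also restricts methylated DNA, so ET12567 is the appropriate choice.

Grow the donor to mid-log phase with kanamycin, chloramphenicol and apramycin, then wash it twice in plain LB. Meanwhile, heat roughly 10⁸ spores in 2×YT at 50 °C for ten minutes and let them cool. Mix the two, spin down, and spread on your agar containing 10 mM MgCl₂. Leave at 30 °C for 16–20 hours, then cover each plate with 1 mL of water containing 0.5 mg nalidixic acid and 1 mg apramycin.

Colonies usually show within a week. Streak several on both antibiotics and verify the insertion by PCR. A parallel mating without your construct checks the selection. At the microscope, look at untagged M145 with identical settings, because hyphae can glow on their own.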